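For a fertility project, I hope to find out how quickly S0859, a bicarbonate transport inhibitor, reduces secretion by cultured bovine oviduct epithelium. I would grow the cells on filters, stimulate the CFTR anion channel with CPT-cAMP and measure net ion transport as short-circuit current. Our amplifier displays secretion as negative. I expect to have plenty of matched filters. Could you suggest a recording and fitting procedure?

Find out whether the response goes in only one direction before fitting it. In cultured human bronchial epithelium, S0859 causes a small transient rise in current before a modest decline. Excised mouse trachea also shows a transient. Should oviduct cells share this behavior, a fit from addition would merge opposing responses and could misstate the speed.

Reverse your display's sign so that secretion is positive. Give matched filters amiloride to block sodium absorption, 10 µM CFTRinh-172 to block CFTR, 100 µM CPT-cAMP, and bumetanide to block chloride uptake. Add S0859 to some and solvent to the others. Test filters get the same drugs, except that CFTRinh-172 comes at the very end. Let their current stabilize before S0859.

If the blocked S0859 and solvent recordings overlap, and test filters show no early rise, fit as usual after mixing.

If you see a transient, time it in the blocked filters and first try fitting only what follows it. Where the blocked recording returns to baseline, you can alternatively try subtracting it, although blockade may change the transient's size.

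Where it settles below baseline, don't subtract, because you would take away real inhibition. S0859 still reduces current in CFTR-knockout pig bronchial cultures, and in mouse trachea treated with the calcium-activated chloride channel blocker CaCCinh-A01. Skip the early interval or use the plateau.

The model is I(t) = I∞ + A·exp(−t/τ), with plateau I∞, decaying amplitude A and apparent time constant τ, which includes the drug's arrival. Also express the plateau drop as a fraction of total CFTR current, meaning stimulated current before bumetanide minus current after CFTRinh-172. Use the absolute drop if the blocked filters showed lasting inhibition.

These workarounds lack kinetic validation, so finish by refitting from a later point. Report a τ that stays put. If it wanders, or the transient takes up most of the decline, report only plateau inhibition.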